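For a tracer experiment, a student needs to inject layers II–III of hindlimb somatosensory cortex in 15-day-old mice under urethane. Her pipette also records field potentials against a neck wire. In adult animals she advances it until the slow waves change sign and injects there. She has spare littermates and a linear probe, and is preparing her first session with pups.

**Will the sign change identify layers II–III?**

It may lie much deeper. In P14–16 rats, delta reverses gradually in layers IV–V (750–900 µm, versus 400 µm in adults) and is most negative in layer VI.

**Would scaling for brain size help?**

No. Those rats already have adult-like layer thickness. Their middle-layer synaptic currents are immature, so deep currents dominate.

**What should she do?**

Rat depths cannot be assumed for mice. She should profile several littermates, locate the 0.5–3 Hz power trough between opposite polarities, and identify its layer from shrinkage-corrected tracks before choosing an injection depth.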